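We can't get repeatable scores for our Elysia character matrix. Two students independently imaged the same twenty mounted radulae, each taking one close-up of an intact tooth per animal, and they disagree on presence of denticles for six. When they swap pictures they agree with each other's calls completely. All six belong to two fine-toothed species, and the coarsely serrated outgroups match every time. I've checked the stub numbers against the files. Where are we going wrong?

Your students are most likely photographing different teeth along each radula. They agree on the same pictures, so the scoring itself is sound. One Elysia radula can carry both smooth and finely denticulate teeth, so one close-up can't establish absence. Wear or juvenile form may contribute, but denticles don't always follow tooth age. Coarse serrations tend to be more consistent, which would explain your outgroups.

The other candidate is the imaging, because fine denticles disappear when the edge is turned away, filmed with residue or poorly resolved.

To separate these, put the six back in the SEM, find both photographed teeth and image along the row at the same settings, using two or three tilts. If denticles come and go with position, it is tooth choice. If they come and go on one tooth, standardise the angle, magnification and focus. A visibly filmed edge needs cleaning or another specimen.

Then define the character on every accessible, fully formed tooth in both limbs, seen side-on, with an overview showing their positions. Unused teeth alone may not be representative. Record denticulate teeth out of those scorable per limb, counting clear denticles on any tooth as present and noting mixed radulae. Have both students independently reimage all twenty, since some agreed absences could be wrong too. Score unreadable radulae as unknown, and code a species as polymorphic only if fully surveyed animals differ. Where radulae are mixed, don't separate species on this character alone. If the calls still don't repeat, leave the character out.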